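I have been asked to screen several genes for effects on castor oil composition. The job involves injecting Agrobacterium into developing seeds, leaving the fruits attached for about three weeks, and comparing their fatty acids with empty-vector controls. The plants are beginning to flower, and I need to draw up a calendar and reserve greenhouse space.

My instinct is to get the genes in before any oil forms. But I need living seeds at the end, and injecting 20–30 days after pollination would leave me almost nothing. I'll tag flowers now and aim for day 40, when the endosperm makes oil most rapidly.

I'll use a thin suspension and add a pressure-release hole, yet 50–60% will probably abort anyway. That means reserving at least two and a half fruits for every one I need. Since the timing evidence is slim and development varies, I'll open spares first to check for oily endosperm that isn't drying.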